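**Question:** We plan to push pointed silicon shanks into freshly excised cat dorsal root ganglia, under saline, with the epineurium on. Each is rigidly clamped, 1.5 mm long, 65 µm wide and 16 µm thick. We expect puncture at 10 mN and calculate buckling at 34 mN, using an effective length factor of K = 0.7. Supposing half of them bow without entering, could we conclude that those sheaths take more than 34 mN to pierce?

**Best answer:** That inference depends on a rounded, movable object holding the end of a column in place. A compressed column owes much of its strength to whatever stops its ends from moving sideways. Release the far end, and it carries only about an eighth as much.

Your K = 0.7 assigns that job to the ganglion. Yet shanks with a threefold margin on that basis often buckle in this tissue, probably because even a sharp point skates, or catches and then rolls the ganglion aside. With a free tip, yours bows at about 4 mN. Perfectly ordinary sheaths could therefore produce your result, and you would be crediting them with over three times their real resistance.

Design for the fixed-free condition, K = 2, before adding any safety margin. For penetration force F, unsupported length L, width w and modulus E (169 GPa), the minimum thickness is t = [12F(KL)²/(π²Ew)]^(1/3). At 10 mN, that is about 22 µm, twice what pinning would require. Thicker shanks need more force, so update F and recalculate, then allow separately for scatter and fabrication tolerance. I would aim for a buckling load of at least twice F, since performance right at the limit is untested. To learn how tough the sheaths are, use shanks too stiff to bow, and read the peak just before the abrupt force drop.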